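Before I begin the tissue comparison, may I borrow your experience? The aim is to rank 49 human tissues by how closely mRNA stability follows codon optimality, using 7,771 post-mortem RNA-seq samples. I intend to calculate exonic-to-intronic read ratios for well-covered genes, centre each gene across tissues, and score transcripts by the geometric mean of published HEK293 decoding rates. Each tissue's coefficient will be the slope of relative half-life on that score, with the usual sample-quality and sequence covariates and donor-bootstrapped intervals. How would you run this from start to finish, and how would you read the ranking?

Your ratio works because intronic reads track production, while exonic reads track production multiplied by lifetime. Following the RNA from the gene, some introns are retained, some transcripts stay in the nucleus, and poly(A) selection leaves most nascent RNA behind. Gene-specific differences in splicing and capture largely disappear on centring, although tissue-specific ones remain. Constitutive exons and introns free of retention or overlapping genes limit that residue.

After death, transcription wanes and RNA keeps decaying, and extraction and sequencing then lose fragments unevenly. To reorder tissues, these losses must both differ by tissue and correlate with codon score. That is plausible through length and GC content, but your quality and sequence covariates address those routes, so I would expect mostly shuffling among neighbours. Ischaemic time may also reflect real changes in decay, so compare the ranking with one from rapidly collected samples.

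Finally, the surviving signal meets the HEK293 score. An idiosyncratic reference would weaken slopes generally, but overturning the ranking would require substantially different codon preferences between tissues. Human tRNA anticodon pools are broadly similar across cell types, so that is unlikely to dominate. Rescoring with a second reference is a cheap check.

I would go ahead. Count exonic and intronic reads, normalize for depth, retain a common well-covered gene set, take log ratios and centre each gene. Fit each tissue's slope on the standardized score, allowing GC and length effects to vary by tissue and letting RNA integrity and ischaemic time have gene-dependent effects. Resample whole donors, repeating the centring and fitting to obtain intervals for slopes and ranks. Read the result as relative strength of coupling: positive means optimal codons go with stability more strongly than in the average tissue, zero means average, and negative means weaker, without implying reversal. Trust well-separated groups, and treat unresolved neighbours as ties.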